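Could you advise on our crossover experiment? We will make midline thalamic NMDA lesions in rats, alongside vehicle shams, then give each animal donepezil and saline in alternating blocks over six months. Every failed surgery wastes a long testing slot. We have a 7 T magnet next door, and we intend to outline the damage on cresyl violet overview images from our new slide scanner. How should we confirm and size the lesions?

Get T2-weighted scans one hour after infusion. Successful lesions are already bright, with the signal at its widest, whereas failures and shams show little. Use this only to allocate testing slots, since oedema inflates size about fivefold, and inconsistently.

Give the slide scanner NeuN sections. Cresyl violet overviews confuse glia with surviving tissue just as low-power microscopy does, losing around half the lesion and more by six months. Multiply total neuron-free area by the distance between sampled sections.

Experience varies among labs, so first check your scan cutoff and both stains in pilot rats, including shams.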